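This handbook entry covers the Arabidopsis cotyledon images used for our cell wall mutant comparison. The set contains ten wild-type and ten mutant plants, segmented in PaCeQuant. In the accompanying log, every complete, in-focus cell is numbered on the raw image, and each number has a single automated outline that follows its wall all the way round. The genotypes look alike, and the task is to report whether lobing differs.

1. Read the log first. Automated results can mislead when large, strongly lobed cells are dropped or split, because a more-lobed mutant then drifts toward wild type. Here every eligible cell has a faithful outline, so use the automated table without tracing a separate sample.
2. Export area, circularity (4π × area / perimeter²), solidity (area / convex hull area) and lobe count. Both ratios generally fall as lobing increases, and area shows whether size changed as well.
3. Average each measure within each plant, because cells sharing a cotyledon are not independent replicates.
4. Calculate the mutant's difference from wild type, with a 95% confidence interval, from those averages. Compare the features directly, since a principal component plot can conceal a modest shift.
5. Judge the interval against the smallest change you consider biologically meaningful, chosen beforehand. Report lobing as essentially unchanged if the interval excludes a change that large in either direction. If it includes both zero and such a change, report the comparison as inconclusive, because more plants are needed to decide.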